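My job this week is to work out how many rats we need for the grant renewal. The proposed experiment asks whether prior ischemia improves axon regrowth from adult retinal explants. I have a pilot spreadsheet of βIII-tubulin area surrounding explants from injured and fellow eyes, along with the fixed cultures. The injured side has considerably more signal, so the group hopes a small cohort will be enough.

My sample size depends on whether that difference belongs to axons. More astrocytes and Müller cells emigrate after ischemia, some expressing βIII-tubulin, so area could exaggerate the effect and leave us underpowered.

I'll first co-stain the pilot for GFAP. Working blind, I'll tally slender, unbroken, tubulin-positive fibers that lack GFAP where they cross 200 µm from the explant border, checking overlaps confocally. After averaging within retinas, I'll take injured minus fellow counts for each rat. Those differences and their spread will inform the power calculation, even if the advantage shrinks or disappears.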